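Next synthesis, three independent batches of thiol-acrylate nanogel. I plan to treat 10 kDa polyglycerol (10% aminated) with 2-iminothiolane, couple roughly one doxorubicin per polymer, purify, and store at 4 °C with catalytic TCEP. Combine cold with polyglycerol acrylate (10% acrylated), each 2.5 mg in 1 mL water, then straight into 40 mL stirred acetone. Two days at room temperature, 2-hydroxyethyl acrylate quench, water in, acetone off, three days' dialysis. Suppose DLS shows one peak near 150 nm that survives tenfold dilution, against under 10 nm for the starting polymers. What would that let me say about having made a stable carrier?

A shift from under 10 nm to 150 nm shows that many polymer molecules have assembled, so the issue is what holds them together. Physical aggregation is conceivable because acetone precipitates polyglycerol and doxorubicin can stack. However, polyglycerol is highly water-soluble, and one drug per polymer provides little cohesion. An uncrosslinked precipitate should redissolve during acetone removal and three days of dialysis. Surviving that treatment and then dilution is good evidence of a covalent network.

The links could conceivably be disulfides, since catalytic TCEP is consumed as it reduces them and cannot protect thiols indefinitely. To change the interpretation, though, oxidation would have to remove so many thiols that the thioethers alone no longer formed a network. Each 10 kDa polymer has roughly 13 amines available for thiolation, and only a few links per polymer are needed. Precipitation concentrates the thiols alongside abundant acrylate, favouring Michael addition over air oxidation without an added oxidant. Extensive intermolecular oxidation during storage would also enlarge the precursor, contrary to its size below 10 nm. Some disulfides may form, but they are unlikely to be holding the particles together. Persistence in 10 mM DTT would confirm this if resistance to reduction is to be claimed.

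The result, reproduced across the three batches, would support having made nanogels of about 150 nm that remain intact through aqueous workup and dilution, most plausibly through the intended thiol-acrylate crosslinks. That is a stable carrier in the structural sense tested. Drug retention, serum stability and shelf life would each need their own measurement.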